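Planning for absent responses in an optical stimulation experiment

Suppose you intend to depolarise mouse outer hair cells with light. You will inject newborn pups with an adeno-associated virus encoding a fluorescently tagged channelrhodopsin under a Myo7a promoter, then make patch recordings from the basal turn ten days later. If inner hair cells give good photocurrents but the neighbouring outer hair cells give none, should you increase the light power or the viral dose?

Find out first whether those cells contain the channel, since extra light cannot open a missing protein. In six-day-old Myo7a::Actin-GFP mice, the standard Myo7a promoter works in inner hair cells but is essentially silent in basal outer hair cells. Versions of it also give weak or inconsistent outer hair cell expression in viral constructs, so your vector needs testing.

1. Deliver a reporter under a ubiquitous promoter, using the same capsid, route and dose. If basal outer hair cells remain dark, correct delivery before judging the promoter.
2. Collect a few cochleae given the channelrhodopsin vector at the recording age. Counterstain for MYO6 to reveal the hair cells, and image with unchanging settings.
3. Count the tagged fraction of inner hair cells and of outer hair cells separately in the apical, middle and basal turns. For intensities, you can divide the tag signal by MYO6 staining, which is steady along the neonatal cochlea.
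4. If your targets express enough, keep the promoter and examine the illumination and recording. If both cell types are dim, troubleshoot the construct and detection.
5. If inner cells are bright and your targets are dim, try another driver. Start with the CAG promoter, a loxP-flanked stop cassette, the channel's coding sequence and a polyadenylation signal, in Atoh1-Cre or Gfi1-Cre mice. Pou4f3 or Myo15 elements are candidates for direct expression.
6. None of these is an established improvement, so repeat the counts and assess onset, expression in other cells and hearing.

A reader asks, "Do we actually know why the promoter skips those cells?"

The cause is unsettled. The likely explanation is that it follows only the canonical form of MYO7A, while basal outer hair cells make another form from a different transcription start. Alternatively, they may process the same transcript differently, with the transgene failing for a separate reason, such as a missing enhancer. Your choice is the same either way: record with a driver that you have seen cover basal outer hair cells at ten days.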